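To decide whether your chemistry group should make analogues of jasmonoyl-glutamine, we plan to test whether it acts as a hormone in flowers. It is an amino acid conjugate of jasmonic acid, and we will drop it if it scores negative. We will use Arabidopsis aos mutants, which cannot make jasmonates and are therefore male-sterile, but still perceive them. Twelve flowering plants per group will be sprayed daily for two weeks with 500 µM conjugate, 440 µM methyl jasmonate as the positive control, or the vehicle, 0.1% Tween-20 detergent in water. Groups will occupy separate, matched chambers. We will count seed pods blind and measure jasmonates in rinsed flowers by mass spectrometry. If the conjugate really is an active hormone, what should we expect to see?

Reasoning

To restore fertility, a jasmonate must reach the stamens during a short window while the bud is still closed. Your two sprays have similar concentrations, but that does not mean they deliver similar doses there.

The methyl group makes your positive control neutral, fat-soluble and volatile, so it crosses the waxy cuticle and can enter buds as vapor. Jasmonoyl-glutamine is nonvolatile and carries both a polar side chain and a free carboxyl group. With a pKa near 3.5, only about one molecule in a hundred is uncharged at pH 5.5, and even that form enters wax poorly. Tween-20 improves wetting and daily spraying helps, but neither removes the charge. Free jasmonic acid can rescue fertility, so acids do get in, but your conjugate is considerably more polar. Its dose at the stamens could be orders of magnitude below the control's.

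Mass spectrometry only partly protects you. Conjugate lodged in sepals or taken up by open flowers could survive rinsing, suggesting successful delivery when the young stamens received almost none.

The conjugate is also a potential source of jasmonic acid, which these mutants can convert into active jasmonoyl-isoleucine. That could give misleading rescue, but your measurements should reveal it, and it would not cause a wrongful rejection. Vapor drifting between groups is handled by the separate chambers, and spraying cannot trigger jasmonate synthesis in aos plants.

Even if the conjugate is an active hormone, I think you are more likely than not to see few or no filled pods, much like vehicle, alongside clear rescue by methyl jasmonate. I am confident about the delivery disadvantage, though less sure that it will prevent rescue entirely. Before dropping the compound, apply it directly inside gently opened buds, with jasmonoyl-isoleucine treated identically as a nonvolatile comparator, and measure intact conjugate in dissected stamens. A negative should count against making analogues only once you know that the compound reached its target.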